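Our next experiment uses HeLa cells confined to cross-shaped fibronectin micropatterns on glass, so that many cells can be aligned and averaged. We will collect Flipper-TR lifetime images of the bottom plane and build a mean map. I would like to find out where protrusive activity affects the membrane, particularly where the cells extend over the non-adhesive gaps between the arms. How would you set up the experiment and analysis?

Patterned HeLa cells on glass keep a 1–2 µm rim of high lifetime even when actin is arrested. A bright outline on your mean map therefore cannot by itself mark protrusive tension. What blocking polymerization does flatten is the longer gradient over non-adhesive areas, and your fixed geometry lets you separate the two.

1. Prepare a second group on identical patterns and treat it for 30 min with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632 together.
2. Image both groups with the same settings and focal height. Space any repeated frames 10 min apart to avoid phototoxic actin arrest.
3. Select shape-matched cells, align them and calculate a mean map for each group.
4. Subtract the treated map from the untreated map. Keep both originals alongside, since some rim can remain.
5. Draw inward profiles at least 10 µm long across the gaps, and fit beyond the rim width seen in treated cells.

Converting these lifetimes to tension requires calibration. Report the extended gradients that vanish with treatment as your actin-dependent lifetime signal.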